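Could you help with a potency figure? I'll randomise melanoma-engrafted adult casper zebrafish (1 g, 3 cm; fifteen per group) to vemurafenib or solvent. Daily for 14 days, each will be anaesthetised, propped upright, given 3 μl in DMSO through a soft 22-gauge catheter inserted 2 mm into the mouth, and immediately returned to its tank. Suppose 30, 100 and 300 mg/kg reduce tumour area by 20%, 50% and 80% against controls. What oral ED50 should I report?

Let's start with the arithmetic. We get 50% reduction at 100 mg/kg, with the other doses falling symmetrically around it. To call that an oral ED50, though, we need the dose to reach the gut.

So we sketch a 3 cm fish. The mouth opens into a chamber with gills on both sides, and the oesophagus begins behind them, roughly 5 mm or more from the lips. Gavage normally needs about a centimetre of insertion. At 2 mm, our catheter is still in the mouth. An anaesthetised fish will not swallow reliably, and once we return it to water, breathing flushes that chamber. Vemurafenib will also precipitate as the DMSO dilutes. We could easily lose most of each dose.

Does the graded response reassure us? It supports drug activity, but we would also see it if a small fraction were swallowed, absorbed across the gills or taken up from the tank. Our middle dose is 100 μg per fish, which in one litre would be nominally about 0.2 μM, so bath exposure is plausible too. We cannot recover the swallowed fraction from these numbers.

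We therefore should not report an oral ED50. We can say that a nominal 100 mg/kg daily, placed in the mouth, halved tumour area relative to controls, with delivered dose and route unknown. For an oral figure, we repeat with the catheter past the gills into the oesophagus, confirm retention with dye, and recover fish in separate water before rehousing them.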